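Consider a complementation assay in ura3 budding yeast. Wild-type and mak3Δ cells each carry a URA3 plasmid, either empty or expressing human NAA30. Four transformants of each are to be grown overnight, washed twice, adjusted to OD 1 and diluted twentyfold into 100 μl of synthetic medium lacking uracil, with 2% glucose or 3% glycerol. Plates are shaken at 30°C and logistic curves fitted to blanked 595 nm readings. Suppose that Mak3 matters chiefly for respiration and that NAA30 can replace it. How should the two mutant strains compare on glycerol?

Following the carbon first, glucose or ethanol from the overnight culture could support growth that looks like glycerol use. Two washes and a twentyfold dilution leave very little, though. Stored carbohydrate might support roughly one division from your starting OD of 0.05, which is too little to hide a defect over several doublings. After that, sustained growth requires respiration. Uracil selection keeps the plasmid in the growing population, and the empty vector gives both mutants the same Ura+ status.

The other place to lose the difference is between biomass and the fitted number. Laboratory yeast can adapt slowly to synthetic glycerol medium, although the usual amino acid dropout supplements generally support growth. A run lasting days can lose appreciable water from 100 μl wells, and a logistic fit cannot determine a plateau it never reaches. These effects would have to stall even wild type or swamp a severalfold density difference to obscure rescue. That is unlikely in a humidified, aerated plate run for roughly two to three days, and your wild-type wells would reveal it.

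On your assumptions, mak3Δ carrying NAA30 should clearly outgrow mak3Δ carrying empty vector on glycerol, with a higher growth rate and greater OD at matched times, approaching wild type if replacement is complete. The empty-vector mutant should grow slowly or barely at all, while the two should be much closer on glucose during exponential growth. Compare the rescued strain with wild type carrying NAA30 to allow for any expression burden, and report nearly flat curves as little or no growth, since their fitted parameters will be unreliable.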